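A hasty reader of a splicing assay calls a sequence inactive because it behaves like the published neutral insert. But that insert may contain an unnoticed regulatory motif that suppresses a splice site, in which case the candidate is a suppressor too.

Likewise, a drug may seem unable to prevent behavioural arrests in narcoleptic mice. Brainstem cannulation and vehicle infusion can already remove nearly all arrests, possibly through stress, so detecting any further fall takes many animals. Both controls have done the treatment's work in advance.

**Exercise**

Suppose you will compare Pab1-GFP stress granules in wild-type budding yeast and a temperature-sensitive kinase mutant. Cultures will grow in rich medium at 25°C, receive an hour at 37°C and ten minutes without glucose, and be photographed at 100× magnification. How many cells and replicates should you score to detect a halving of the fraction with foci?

**Solution**

Sample size depends on the control's response, and a pretreatment that depresses it leaves less to halve. Heated wild type stands where the active insert and the cannulated mouse stood. A calculation based on ordinary granule frequencies could therefore call for too few cells, and the kinase would appear dispensable.

Sixty minutes at 37°C can itself suppress these granules, so repair the baseline before choosing numbers. Shift for ten minutes in prewarmed 37°C medium, or try an hour at 33°C if the allele needs longer. Pilot wild type against an unshifted culture, with fed controls for both. If foci are rare, reduce the heating and keep starvation at ten minutes. Then score at least 100 cells blind in each of three biological replicates, adding more if the pilot's variation demands it.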